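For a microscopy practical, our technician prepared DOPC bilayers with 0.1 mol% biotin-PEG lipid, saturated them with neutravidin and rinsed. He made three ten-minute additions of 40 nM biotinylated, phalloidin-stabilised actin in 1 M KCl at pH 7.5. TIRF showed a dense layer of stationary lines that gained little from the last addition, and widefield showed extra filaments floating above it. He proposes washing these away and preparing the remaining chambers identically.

His plan is sound. Concentrated salt causes trouble when loading depends on electrical attraction, as it does when positively charged avidin draws in negatively charged actin. Screening that attraction can leave a membrane almost bare despite the available biotin sites. He used neutravidin, however, which has a pI near 6.3 and does not rely on that pull. It captures filaments at either 50 mM or 1 M KCl, so he has no reason to change the buffer.

The ordinary reading of his images also holds. Stationary lines are attached filaments, and those floating above a dense layer that has stopped growing are surplus to a saturated surface. He should wash with five to ten chamber volumes of the loading buffer and make the other chambers the same way.

As with any tethered preparation, he should confirm that the layer stays put in the buffer the class will use. One chamber with biotin-blocked neutravidin will show whether attachment depends on biotin, which density alone cannot establish.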